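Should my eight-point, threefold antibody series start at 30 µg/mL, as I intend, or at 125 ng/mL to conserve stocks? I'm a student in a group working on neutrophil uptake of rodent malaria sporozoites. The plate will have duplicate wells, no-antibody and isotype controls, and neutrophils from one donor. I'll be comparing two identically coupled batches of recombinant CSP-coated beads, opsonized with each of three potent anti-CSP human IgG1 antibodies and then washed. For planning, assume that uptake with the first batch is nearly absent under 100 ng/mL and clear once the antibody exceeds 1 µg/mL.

Eight threefold steps from 30 µg/mL give 30, 10, 3.3 and 1.1 µg/mL, followed by about 370, 123, 41 and 14 ng/mL. On the planning assumption, four points lie where uptake is clear, two fall within the transition, and two sit at baseline. Starting at 125 ng/mL puts the second point at 42 ng/mL and the last near 0.06 ng/mL, so seven of eight concentrations would show almost nothing, and the eighth little more. High potency does not rescue that range, because uptake requires enough Fc on each bead to cluster receptors, which can take far more antibody than detectable binding does.

The assumed thresholds describe only the first batch of beads. Identical coupling does not guarantee identical CSP density or epitope exposure, so the second curve could be shifted. However, the higher series extends thirtyfold above the clear-uptake threshold and about sevenfold below the lower one, leaving room for a substantial shift either way. Any such difference is also what the comparison is meant to reveal, so measuring it beforehand would duplicate the experiment. The same span accommodates moderate differences among the three antibodies, and their shared IgG1 subclass removes a major source of variation in receptor engagement.

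Neutrophils differ between people in Fc receptor alleles and responsiveness, but one donor supplies every well here. That limits how far absolute uptake can be generalized without confounding the comparison between batches. At the top concentrations, free antibody might otherwise compete for Fc receptors, but washing the opsonized beads removes it. Antibody-independent uptake, including any difference in stickiness between batches, will appear in the no-antibody and isotype wells.

The cost in stock is modest. For an illustrative 100 µL opsonization volume, duplicate series on both batches consume about 18 µg of each antibody before pipetting excess. Saving that amount would mean spending the beads and a blood donation on curves that are almost entirely flat.

Start the series at 30 µg/mL and run the plate as designed.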